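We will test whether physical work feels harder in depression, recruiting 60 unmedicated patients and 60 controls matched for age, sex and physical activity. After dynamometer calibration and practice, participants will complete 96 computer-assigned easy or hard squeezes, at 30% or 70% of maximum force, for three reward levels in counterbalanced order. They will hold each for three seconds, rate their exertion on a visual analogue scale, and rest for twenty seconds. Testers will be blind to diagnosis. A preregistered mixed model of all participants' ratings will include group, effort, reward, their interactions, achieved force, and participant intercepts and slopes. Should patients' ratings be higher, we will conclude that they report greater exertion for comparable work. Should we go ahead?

Everything labelled comparable work depends on the maximum squeeze, which is itself a voluntary effort. If patients hold back during calibration, their targets will be a smaller fraction of their true capacity, and neither a calibrated dynamometer nor blind testers would reveal it. That is plausible in depression, but its direction matters. It would make the task physically easier for patients and tend to lower their ratings. It could hide a real difference, making a null result hard to interpret, but it is unlikely to create the higher ratings on which your conclusion depends.

Patients might also squeeze differently during the trials, overshooting or falling short as reward changes. You include achieved force and reward in the model, and computer assignment prevents people from selecting only easy trials. Analysing everyone also avoids retaining an unusually motivated subset of patients.

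Fatigue could build over 96 squeezes, particularly at 70%. However, three-second holds with twenty-second rests allow considerable recovery, and counterbalancing keeps fatigue from tracking a particular condition. Matching physical activity reduces the risk of simple deconditioning, while recruiting unmedicated patients removes current antidepressant effects. If patients still tire faster, that would be one explanation for their greater reported exertion and would not contradict it.

Finally, patients may use the scale differently or rate any unpleasant experience more strongly. This would undermine a claim about altered sensory processing or a specific effort mechanism. Your conclusion concerns what they report, so it holds under either explanation.

I would go ahead as planned. I am fairly confident that higher ratings would support your stated conclusion, with comparable work meaning the same fraction of each person's measured maximum. The main remaining risk is that you underestimate the difference.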